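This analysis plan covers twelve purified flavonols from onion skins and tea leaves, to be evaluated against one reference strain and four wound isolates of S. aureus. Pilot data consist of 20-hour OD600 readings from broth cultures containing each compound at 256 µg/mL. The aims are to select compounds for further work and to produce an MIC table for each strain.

No compound will be excluded on the pilot data. Some flavonols permit growth at just two to four times their MIC, so failure at 256 µg/mL leaves lower concentrations unresolved. Others require high doses. Because findings differ among laboratories, each compound and strain pair will be checked separately.

1. We will screen twofold dilutions spanning 8–512 µg/mL at a fixed solvent concentration and analyze all wells.
2. Using dose-matched, cell-free blanks, we will compute percent inhibition as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. We will neither pool doses nor impose a sigmoid curve.
3. Inhibition of at least 50% anywhere will trigger MIC testing across 2–512 µg/mL, extended downward if the lowest well is inhibited.
4. The table will show the lowest concentration reproducibly preventing growth and any higher concentrations permitting it.
5. Apparent reversals will be repeated with hourly readings for 24 hours to identify pipetting errors and temporary inhibition.

The entry "MIC > 512 µg/mL" will be reserved for pairs that grow at every dilution.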